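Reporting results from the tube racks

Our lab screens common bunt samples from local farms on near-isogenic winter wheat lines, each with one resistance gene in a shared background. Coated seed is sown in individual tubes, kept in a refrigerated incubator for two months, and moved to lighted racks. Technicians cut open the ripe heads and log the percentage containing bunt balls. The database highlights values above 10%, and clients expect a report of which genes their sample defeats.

1. Report highlighted values as "unconfirmed, field test needed." The 10% limit belongs to field conditions. Constant incubator cold followed by indoor growth can make effective genes fail, even when controls look normal.
2. Coat fresh seed of the panel and controls with that sample, using about 0.75 g per 100 g. Keeping the batch constant lets you see what the setting contributes.
3. Sow outside in autumn into 5–10 °C soil, with two or more randomized blocks and about 140 plants per plot, for two years. Infection varies between seasons.
4. Write "overcome" only for genes repeatedly above 10% in those plots. Question passes if the susceptible control is under 50%, because plants may have escaped infection.
5. Recommend genes that fail only on the racks for use alongside other effective genes, since they may be environment-sensitive. Leave winterkilled lines undecided.
6. Log rack and plot verdicts side by side for every line. Evidence about which genes shift is sparse, and they shift unequally, so never apply a blanket conversion.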